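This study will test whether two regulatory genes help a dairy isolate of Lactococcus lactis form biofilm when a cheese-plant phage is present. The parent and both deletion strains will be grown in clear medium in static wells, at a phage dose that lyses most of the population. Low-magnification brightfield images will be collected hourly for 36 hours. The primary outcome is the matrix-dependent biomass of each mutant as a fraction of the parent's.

Most cells will lyse in the very wells being imaged. Under such conditions, survivors with little matrix may form large aggregates, and counting all dark material would then understate or even reverse a mutant's defect. Evidence for this comes from another species, so a control will determine whether filtering is needed.

A matrix-null derivative, carrying several deletions if necessary, will be imaged throughout with and without phage. Images will undergo inversion, local contrast normalization, Gaussian blurring, fixed thresholding, and median filtering of the mask. If the infected null produces objects larger than mature parental colonies, an area ceiling separating them will be applied to all wells. Biomass will be the summed inverted intensity of retained objects, with aggregates tabulated separately.

Settings will be locked once reserved wells show a near-zero null score and retention of both merged parental colonies and small mutant colonies. Conclusions must hold at neighboring ceilings and agree with a matrix stain. Staining will become the primary measure if growth is confluent or the size distributions overlap.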